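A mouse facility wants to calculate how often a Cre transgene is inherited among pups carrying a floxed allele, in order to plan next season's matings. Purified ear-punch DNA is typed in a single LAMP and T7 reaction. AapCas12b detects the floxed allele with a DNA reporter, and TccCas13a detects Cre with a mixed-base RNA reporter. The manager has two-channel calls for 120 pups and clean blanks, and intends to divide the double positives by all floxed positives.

Activated AapCas12b can cleave mixed-base RNA as well as DNA, so the Cre channel has two possible sources of light in any floxed pup.

Let p be the true Cre fraction among floxed pups, and let c be the probability that Cas12b alone pushes that channel over threshold. Assuming true carriers are always detected, the observed fraction is q = p + (1 − p)c. The planned ratio estimates p only when c is zero. As c approaches one, every floxed pup looks Cre-positive and p cannot be recovered.

Blanks contain no active Cas12b and say nothing about c. Nor can it be borrowed from other laboratories, whose results disagree. Run abundant floxed, Cre-negative DNA in the complete mixture and compare its RNA signal with the blank.

If it remains at baseline, use q. Otherwise, remove the extra term by reading Cre with HheCas13a and poly(U), which AapCas12b spares, and confine TccCas13a to an internal control. Confirm that HheCas13a performs in one pot and that floxed-only DNA now leaves the Cre channel dark. Then genotype the pups again and recalculate before planning matings.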